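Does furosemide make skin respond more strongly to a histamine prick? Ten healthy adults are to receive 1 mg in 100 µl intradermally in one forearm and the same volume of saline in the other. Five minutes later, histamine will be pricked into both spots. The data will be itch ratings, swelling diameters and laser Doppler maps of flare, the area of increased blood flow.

Each final map reflects two stimuli, injection and prick. In healthy forearms, this furosemide dose roughly doubles saline's flare without itch or swelling. If areas add, then:

Between-arm difference = extra injection flare + change in histamine response.

Isolating the last term requires measuring the injection term, on which laboratories disagree. So first image furosemide and saline without histamine, subtracting within each person. If they match, compare arms normally. Otherwise, try subtracting that excess from the challenged difference. Overlapping flares need not add, so zero cannot exclude sensitisation. Treat only a clearly positive remainder as suggesting it.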